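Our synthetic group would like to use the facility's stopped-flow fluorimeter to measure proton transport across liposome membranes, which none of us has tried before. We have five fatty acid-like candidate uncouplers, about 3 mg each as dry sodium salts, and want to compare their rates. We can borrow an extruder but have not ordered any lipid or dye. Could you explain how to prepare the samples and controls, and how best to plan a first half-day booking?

I'd use POPC vesicles containing the pH dye HPTS and follow the collapse of a pH gradient. Order 100 mg of POPC, HPTS, valinomycin, CCCP, oleic acid, 100 nm membranes and Sephadex G-25 columns. Ask the facility about shot volumes and optics: you want excitation near 455 nm and emission at 510 nm or through a suitable long-pass filter.

The day before, dry 20 mg of lipid from chloroform and leave it under vacuum for at least two hours. Hydrate in 1 mL of 1 mM HPTS in 10 mM HEPES, 100 mM potassium gluconate, pH 7.0. Freeze and thaw five times, extrude 21 times and remove external dye on the column in dye-free buffer. Refrigerate in the dark, then dilute to 0.2 mM lipid on the day.

Make 10 mM stocks from about 1 mg of each salt in methanol, checking that they dissolve fully. Add compound to the vesicles a few minutes before loading, keeping solvent constant and below 1%. Include about 10 nM valinomycin so that charge buildup doesn't limit transport. Mix 1:1 at 25 °C with buffer containing enough KOH to give pH 7.5, checked beforehand with a meter.

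Run solvent alone, valinomycin alone, and valinomycin with 1 µM CCCP as your positive control, with oleic acid as a benchmark. Also test candidates without valinomycin. Fatty acids can give a fast, limited pH change just by flipping in their neutral form, whereas uncoupling requires the anion to return, so look for sustained, valinomycin-enhanced transport.

Spend the first hour on setup and controls, two hours on all five candidates at 1 and 10 µM, and the remainder on repeats and cleaning. Discard priming shots, then collect three to five traces, initially for 60 seconds with logarithmic sampling. Compare blank-corrected rates at equal compound-to-lipid ratios. Ionophores stick to tubing, so run valinomycin-free samples first and CCCP last.

If possible, rehearse in an ordinary fluorimeter. Anything taking minutes is easier to measure there.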